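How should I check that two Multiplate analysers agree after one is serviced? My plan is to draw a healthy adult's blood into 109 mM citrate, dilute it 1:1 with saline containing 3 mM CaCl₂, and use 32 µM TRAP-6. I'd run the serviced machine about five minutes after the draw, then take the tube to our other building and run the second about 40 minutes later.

Wait at least 30 minutes before either run, and finish both by 120 minutes. Your serviced machine could otherwise read about 30% low with nothing wrong. In five-minute-old citrated blood, calcium diluent yields around 20 fewer TRAP units than plain saline, whereas from half an hour it yields around 20 more. Immediate testing is better done with hirudin tubes or, failing that, citrate with plain saline and separate reference limits. You have no need to hurry, so split the sample, keep your calcium diluent, and start both analysers at about 45 minutes.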